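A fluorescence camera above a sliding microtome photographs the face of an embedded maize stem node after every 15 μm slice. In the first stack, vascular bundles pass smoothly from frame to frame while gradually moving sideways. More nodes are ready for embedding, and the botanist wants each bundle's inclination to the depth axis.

In frame i, observed position is x_i = a_i + d_i, combining anatomy with frame offset. Accumulating drift and true inclination are therefore indistinguishable from tissue alone.

For a sphere, a is constant, so x_i − x_j = d_i − d_j, apart from noise. Surround the next node with plentiful 90 μm fluorescent beads and match their centres across cuts.

Independent centre variances σ² add, so minimise Σ[(x_i − x_j) − (d_i − d_j)]²/(σ_i² + σ_j²) over all matches, fixing one offset at zero. True inclination is then arctan[(Δx − Δd)/Δz]. Repeat for y.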